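An enzymologist would naturally assume that two proteins purified separately will work once mixed. However, a truncated enzyme can bind its partner and remain inactive, while the same pair works when made together, probably because the partner prevents aggregation. Separation itself can create a defect that gets blamed on the enzyme.

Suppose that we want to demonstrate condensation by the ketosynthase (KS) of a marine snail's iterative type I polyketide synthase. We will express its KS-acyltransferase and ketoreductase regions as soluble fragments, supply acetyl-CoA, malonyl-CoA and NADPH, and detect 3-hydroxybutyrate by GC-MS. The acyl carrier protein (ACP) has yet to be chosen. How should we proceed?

Excising the snail's ACP would likewise ask habitual companions to cooperate after separation, and loading, like binding, would not prove that they do. A bird synthase's detached carrier loads but gives no product with its active KS. The snail enzyme might be misjudged similarly, although many excised carriers work.

The probable loss here is a covalent tether, which co-expression cannot replace. Instead, put naturally free-standing *E. coli* holo-ACP into the first experiment, in parallel with the snail carrier. Use 100 µM holo-ACP and 5 µM of each enzyme for three hours at room temperature, and confirm loading and KS priming. Product with only the bacterial carrier implicates the excised one. If both fail, doubt the KS fragment too and test the complete synthase.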